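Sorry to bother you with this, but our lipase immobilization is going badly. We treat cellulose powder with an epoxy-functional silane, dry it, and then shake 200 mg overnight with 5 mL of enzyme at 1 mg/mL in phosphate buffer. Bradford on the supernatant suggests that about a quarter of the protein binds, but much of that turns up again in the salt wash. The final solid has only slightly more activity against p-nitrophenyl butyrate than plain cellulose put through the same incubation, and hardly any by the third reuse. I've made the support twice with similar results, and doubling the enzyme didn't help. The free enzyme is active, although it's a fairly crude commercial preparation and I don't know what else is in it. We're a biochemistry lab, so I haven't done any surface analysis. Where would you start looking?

I'd start by checking whether the support carries any reactive epoxide. Protein that comes off in salt is only adsorbed, and your material behaves much like plain cellulose. The silane may have washed away because it wasn't heat cured, or its epoxides may have opened in acid or during damp storage.

For a quick test, shake about 200 mg in a few millilitres of neutral 1.3 M sodium thiosulfate, alongside plain cellulose. Epoxides release hydroxide, so the pH should rise, and you can titrate back with 10 mM HCl. A commercial epoxy resin makes a useful positive control, both here and for immobilization.

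If the test is negative, remake the support with fresh 2 to 5% silane in 95:5 ethanol/water at about pH 5 for two hours. Drain without rinsing, air dry, cure at 110 °C for an hour, and only then wash with ethanol. Store it dry and use it promptly.

If epoxides are present, suspect the enzyme preparation next. Crude products can contain Tris, glycine, ammonium salts or peptides that compete for them, and doubling the enzyme doubles those too. Dialyse or desalt into phosphate and measure protein again, since much of the powder may be filler.

The third possibility is slow coupling, as epoxides react sluggishly at neutral pH. Compare your current buffer with 0.5 to 1 M phosphate at pH 8 for 24 to 48 hours at room temperature, using both crude and desalted enzyme. Include tubes without support so that precipitation or inactivation doesn't mislead you. Judge success by activity remaining after the salt wash and reuse, since additives can distort Bradford readings.

If the commercial resin works and yours still doesn't, use the resin or switch to periodate-oxidized cellulose with reductive amination. For aqueous work without detergents, adsorption on octyl agarose at low ionic strength is another good option, and it often purifies and activates lipases in the same step.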